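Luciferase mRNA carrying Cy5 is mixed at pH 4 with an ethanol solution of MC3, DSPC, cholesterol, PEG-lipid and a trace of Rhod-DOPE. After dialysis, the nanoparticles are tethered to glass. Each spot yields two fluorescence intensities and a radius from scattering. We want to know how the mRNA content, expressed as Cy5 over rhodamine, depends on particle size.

Brightness counts dye molecules. A shell label would give r², so uniformly packed mRNA would give a ratio of r³/r² = r. However, Rhod-DOPE is anionic, and cationic MC3 probably captures it inside during acidic mixing, just as it captures RNA. Expect r³/r³, a nearly constant ratio that measures cargo concentration.

In general, the ratio changes by (r₂/r₁)^(a−b). Obtain a and b by fitting log Cy5 and log rhodamine against log radius, expecting both near 3. Evidence covers only MC3 particles, so verify your measurement with labelled PEG-lipid, which reports area and should give about 2.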